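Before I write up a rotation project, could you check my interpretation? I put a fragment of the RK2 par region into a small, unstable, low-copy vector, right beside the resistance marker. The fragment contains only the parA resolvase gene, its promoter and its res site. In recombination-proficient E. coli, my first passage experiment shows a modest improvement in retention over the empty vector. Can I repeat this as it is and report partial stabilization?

Yes, keep your construct and repeat the comparison. Weak stabilization deserves suspicion when the insert is a type IA partition cassette, because ParB spreading from parS can silence nearby vector genes. That situation calls for flanking lac operators plus plasmid-borne lacIq, so that LacI confines ParB. Your fragment, despite the name par, encodes only a site-specific recombinase. It supplies no spreading protein, so there is no reason to add those parts.

A modest benefit also makes biological sense. The resolvase converts multimers into monomers, restoring the number of separately inherited molecules, but it does not deliver them to daughter cells.

Passage three independent cultures of each plasmid without antibiotic. Plate nonselectively at the start and after 20 and 40 generations, then patch colonies onto selective agar. For every culture, report resistant colonies divided by colonies patched, alongside the empty-vector values. Run uncut plasmid DNA on a gel as well, to see whether the insert reduces multimers. If the retention difference holds, report partial stabilization of this vector in this strain.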